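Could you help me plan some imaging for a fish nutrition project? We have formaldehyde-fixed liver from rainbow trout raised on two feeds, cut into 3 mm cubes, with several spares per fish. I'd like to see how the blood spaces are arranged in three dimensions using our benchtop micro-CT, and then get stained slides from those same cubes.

Start by piloting unstained paraffin, using narrow cores, long scans, drift correction and phase retrieval. Cellular detail is achievable, but success varies between laboratories and liver may barely contrast with wax, so check against matching sections.

Should blood spaces stay indistinct, fill them with air. Acidify fixed, unstained cubes with acetic acid, wash in PBS then ultrapure water, dehydrate in ethanol, snap-freeze and freeze-dry. Scan dry, then rehydrate and embed for H&E and immunostaining.

Cubes may retain only about 30% of their volume, with architecture largely intact. Trout needs validation, so compare with conventionally processed spares.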